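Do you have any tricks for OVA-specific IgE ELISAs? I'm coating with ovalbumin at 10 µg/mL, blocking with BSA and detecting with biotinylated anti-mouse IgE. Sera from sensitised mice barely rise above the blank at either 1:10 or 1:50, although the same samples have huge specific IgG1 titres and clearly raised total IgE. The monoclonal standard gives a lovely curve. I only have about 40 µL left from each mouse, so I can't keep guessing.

Your IgG1 is almost certainly outcompeting IgE for the coated OVA. The standard looks fine because it has no competitor. Switch to IgE capture:

- Coat with anti-mouse IgE at 2 µg/mL overnight and block with 1% BSA.
- Add serum at 1:20 for two hours, which takes 5 µL for duplicate 50 µL wells.
- Detect with biotinylated OVA, starting around 1 µg/mL, then streptavidin-HRP and TMB.

Optimise on your standard and a pool made from 2 µL per mouse, including naive serum as a negative. To confirm competition, spike the standard into that pool on your current plate and look for lost signal.

If capture remains weak, remove IgG with protein G beads and retry your original format. Aliquot the sera at the next thaw.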